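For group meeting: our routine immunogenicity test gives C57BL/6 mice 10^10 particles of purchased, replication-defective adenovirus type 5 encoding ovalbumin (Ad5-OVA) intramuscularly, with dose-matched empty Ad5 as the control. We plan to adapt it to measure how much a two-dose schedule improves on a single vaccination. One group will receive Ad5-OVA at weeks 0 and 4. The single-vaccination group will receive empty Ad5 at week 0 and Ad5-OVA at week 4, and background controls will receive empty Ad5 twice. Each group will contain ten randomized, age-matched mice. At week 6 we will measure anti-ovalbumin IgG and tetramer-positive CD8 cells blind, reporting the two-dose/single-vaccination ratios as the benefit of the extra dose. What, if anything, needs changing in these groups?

Your ratio depends on how much ovalbumin each injection actually causes the mice to make. The particles must enter cells and express the transgene before there is any antigen for B or T cells to see.

At week 0, all mice are naive, so delivery should be comparable. At week 4, both vaccinated groups receive Ad5-OVA at the same age, and both are sampled two weeks later. Timing since the last dose is therefore matched, while randomization and blinding cover allocation and readout bias.

The week 4 particles, however, enter mice that have already seen Ad5. Empty vector lacks ovalbumin but has the same capsid, and 10^10 particles should induce neutralizing antibodies and Ad5-specific T cells within four weeks. Being replication-defective does not prevent this. Some incoming Ad5-OVA is likely to be neutralized before entering cells, and transduced cells may be cleared sooner. Your routine test never meets this problem because the empty vector goes into separate animals.

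Does the effect cancel because both groups have it? In the two-dose group, anti-vector immunity is a real cost of the schedule and belongs in the result. A real single vaccination carries no such cost. Your comparator would instead be mounting its first ovalbumin response through pre-existing Ad5 immunity. I would expect that to lower the denominator and overstate the benefit of the extra dose, possibly by different amounts for IgG and CD8 cells. Findings on this are mixed, however, and prior Ad5 exposure has sometimes increased antibody responses. The background group cannot correct this, since it never receives ovalbumin.

Give the single-vaccination group formulation buffer instead of empty Ad5 at week 0, followed by Ad5-OVA at week 4, and keep the other two groups as planned. The week 6 ratios will then compare two doses with a true single vaccination, each two weeks after the last injection.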